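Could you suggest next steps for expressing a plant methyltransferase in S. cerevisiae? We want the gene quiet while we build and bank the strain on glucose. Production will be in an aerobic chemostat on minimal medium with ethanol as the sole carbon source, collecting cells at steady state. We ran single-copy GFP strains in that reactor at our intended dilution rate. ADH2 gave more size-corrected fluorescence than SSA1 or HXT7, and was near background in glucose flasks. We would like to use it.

Go ahead with ADH2. Ethanol-grown reporter data are a poor guide when the intended process is an unfed minimal glucose batch, where cells must start expression just as their sugar disappears. Your cells will be growing steadily on supplied ethanol, exactly as they were when you ranked the promoters, so that ranking applies.

Replace GFP with the methyltransferase, leaving the terminator and integration site unchanged. Build the same construct with your second-ranked promoter as a fallback. While preparing the bank, collect cells before they exhaust their glucose, so that ADH2 stays repressed.

Run each strain at the dilution rate, pH and aeration used for the reporters. Allow about five volume changes, and confirm that biomass and residual ethanol are stable before collecting material. Measure active enzyme per litre as well as biomass, because the enzyme may fold or burden the cells differently from GFP. Repeat the assay over the planned collection period to catch any loss of production. If output is adequate and stable, adopt the ADH2 strain.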